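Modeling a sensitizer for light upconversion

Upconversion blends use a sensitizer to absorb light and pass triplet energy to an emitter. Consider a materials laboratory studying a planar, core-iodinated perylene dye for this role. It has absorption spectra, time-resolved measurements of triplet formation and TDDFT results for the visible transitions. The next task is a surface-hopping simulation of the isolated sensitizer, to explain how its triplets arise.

Although the device works with visible light, choose the functional by looking well into the ultraviolet. There lie the excitations from iodine's in-plane lone pairs into π*, whose spin–orbit coupling to the low ππ* states can be hundreds of times that among the ππ* states themselves. Because they transfer charge, B3LYP may set them more than 1 eV too low, however good its visible spectrum. Mixing grows with the inverse square of the gap and is exaggerated accordingly.

Calculate roughly ten states of each multiplicity with ADC(2), continuing upward until the lone-pair states of all iodines and the first C–I σ* excitations are found. Using an identical triple-zeta basis and pseudopotential, test several functionals, including hybrids with about half exact exchange. Identify corresponding states from their orbitals. Exclude any functional that places these upper states much too low, even if the alternative overshoots S1 by 0.4 eV. Retain the strongly coupled ones during surface hopping.

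This guidance rests on limited BODIPY evidence, so confirm the perylene's important partners by computing couplings at planar and bent geometries.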